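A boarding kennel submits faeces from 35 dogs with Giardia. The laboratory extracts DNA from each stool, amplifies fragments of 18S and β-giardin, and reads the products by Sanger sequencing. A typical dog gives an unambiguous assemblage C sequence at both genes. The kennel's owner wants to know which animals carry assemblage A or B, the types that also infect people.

Suppose a stool contains both B and C. After n cycles, approximately,

B product / C product = starting ratio × [(1 + eB) / (1 + eC)]^n,

where each e is that template's amplification efficiency, between zero and one. A modest disadvantage compounds until B sinks into the Sanger baseline. A clean C trace can therefore come from either pure C or a mixture.

A second locus separates those possibilities only if it can reveal B. Because 18S and β-giardin often share this weakness, both possibilities can produce agreement.

It follows that every sample needs an assay with different preferences. Add glutamate dehydrogenase, despite its frequent amplification failures, and consider assemblage-specific PCRs. Since each assay gives a partial view, combine all assemblages found instead of voting.

Three verdicts result. Reliable A or B anywhere means "yes". Successful testing that could reveal both in mixtures, but finds neither, means "none detected". Everything else, including the typical dog here, is "undetermined". Thus yes / total is a minimum, to be reported beside the undetermined count.

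Efficiencies depend on primers and are poorly characterised, so check your assays on known mixtures.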